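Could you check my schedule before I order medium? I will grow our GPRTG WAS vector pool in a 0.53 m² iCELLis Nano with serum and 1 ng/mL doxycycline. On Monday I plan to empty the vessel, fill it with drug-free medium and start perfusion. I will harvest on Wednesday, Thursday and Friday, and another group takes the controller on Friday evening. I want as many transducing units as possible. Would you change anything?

Your schedule suits this run. The thing to check is how long you will collect after emptying and refilling the vessel, because that exchange acts as a wash. It appears to favor the first few harvests at the expense of later ones. If you were collecting for seven days, I would leave the old medium in place and let perfusion dilute the doxycycline, which can add roughly a quarter to the total.

You stop on Friday with three harvests, so you would never reach the days when gradual induction pays off. Skipping the exchange could instead cost you about a third of your vector. Neither fraction is well pinned down, but they give you no reason to depart from your usual procedure.

Order enough doxycycline-free medium for one full vessel volume plus perfusion through Friday. Record the volume and infectious titer of each harvest, multiply them, and add the three products to get your total. Go ahead with the full exchange on Monday.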